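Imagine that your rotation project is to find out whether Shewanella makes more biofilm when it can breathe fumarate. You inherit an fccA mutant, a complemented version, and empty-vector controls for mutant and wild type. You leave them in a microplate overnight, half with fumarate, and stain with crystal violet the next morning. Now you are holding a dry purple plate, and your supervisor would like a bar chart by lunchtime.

Before you reach for solvent, turn that plate over. The film you see grew where oxygen was running out, so that is where fumarate may make its difference. Now look sideways. That purple collar grew next to air. Dissolve both, and your reader can only tell you their sum.

Why should you care? Because a plasmid with no insert can fatten the collar enough to hide what would have been a doubling. Take some imaginary numbers. One unit of collar plus one of film makes two. Triple the film and you have four. Start with nine units of collar, though, and you go from ten to twelve. Would you trust that difference?

So photograph both views first, score collar and film separately, and compare each with and without fumarate. Then run wild type and mutant carrying no plasmid alongside the others. We don't know why vectors do this, or how widely, so those controls are how you find out for your strain. With thin collars or huge effects, totals will serve. With thick collars, equal bars cannot prove that nothing happened.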